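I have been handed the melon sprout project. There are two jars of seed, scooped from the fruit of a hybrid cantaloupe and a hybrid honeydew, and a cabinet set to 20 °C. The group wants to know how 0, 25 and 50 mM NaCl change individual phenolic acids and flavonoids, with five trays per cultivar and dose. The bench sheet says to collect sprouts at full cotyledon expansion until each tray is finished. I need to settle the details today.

Samples like these accumulate over repeated picks, because seed from hybrid fruit often germinates unevenly. Sprouts reaching the same stage a week apart can differ severalfold in some phenolics, more than these salt doses are likely to change them, and can respond differently to salt. One bag per tray would blur that. Total phenolics would not warn me, since opposing differences can cancel. Above all, then, I must keep early and late cohorts apart and make cohort a factor.

1. I will first germinate about 200 seeds per jar to set harvest windows. Keeping cultivars separate, I will sow enough for each tray's smaller cohort to give about 0.1 g of dry tissue.
2. Starting from days 6 and 14, with one or two extra days under salt, I will take only sprouts with fully expanded cotyledons. At the second pick I will count and exclude overgrown ones. If readiness is continuous, I will pick daily into preset windows.
3. I will count, weigh, freeze and freeze-dry each tray's cohorts separately, always sampling the same organs. I will measure shoots and roots, since late shoots may be much shorter.
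4. For every compound and class, I will fit salt, cohort, cultivar and their interactions. Tray will be a random effect, because its two samples are not independent.
5. I will compare doses within cohorts and report cohort shares. Any whole-tray value will be C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late share of dry mass. Salt can raise w and so move C by itself. Recalculating with the control's w will show how much.

The evidence is thin and cultivars can shift in opposite directions, so I need to see the pattern in both jars. I also cannot say whether a cohort difference reflects germination speed, exposure time or genotype. I would skip splitting only if the sprouts developed together or a pilot showed similar composition and responses.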